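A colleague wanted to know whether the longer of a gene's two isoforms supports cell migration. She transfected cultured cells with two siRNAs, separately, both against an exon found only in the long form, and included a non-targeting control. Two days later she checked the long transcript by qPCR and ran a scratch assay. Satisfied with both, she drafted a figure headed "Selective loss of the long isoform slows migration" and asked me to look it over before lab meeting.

The word "selective" needs a measurement she hasn't made. An siRNA matching one isoform often reproducibly raises or lowers the others. The direction depends on the siRNA, and the change is usually smaller than the target's. She should expect a skewed ratio, with the short form possibly on either side of control. I recommended these steps.

1. Use four separate siRNAs per isoform if possible, since two can agree on a phenotype that others fail to reproduce. Expect uneven knockdown. Keep the non-targeting control, and add a pool against all isoforms and an independent control transfection to gauge noise.

2. Most importantly, run qPCR for the long form, the short form and a shared region with every siRNA.

3. Calculate levels relative to control as 2^(−ΔΔCt). Report target T, sibling S and T/S. If T were 0.3, T/S would be 0.2 with S at 1.5, but 0.5 with S at 0.6. Her present assay cannot distinguish those cases.

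4. Perform three independent transfections, accepting sibling shifts that recur and exceed control variation. Check that the shared region approximates fT + (1 − f)S, where f is the target's baseline fraction of the gene's transcripts.

5. Keep siRNAs that lower the target both absolutely and relative to its sibling, even if the sibling moves. Treat roughly equal falls as whole-gene knockdown.

6. Compare migration with T, S and T/S. Her claim is strongest if slowing persists whichever way the short form moves and differs from the effect of short-form knockdown. Otherwise, sibling changes or off-target effects remain possible. The pool alone cannot settle this, because whole-gene knockdown can miss an isoform-specific phenotype.

The evidence for these shifts is narrow and their cause is unproven. Some siRNAs leave siblings unchanged, so only her own pilot can show what hers do.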